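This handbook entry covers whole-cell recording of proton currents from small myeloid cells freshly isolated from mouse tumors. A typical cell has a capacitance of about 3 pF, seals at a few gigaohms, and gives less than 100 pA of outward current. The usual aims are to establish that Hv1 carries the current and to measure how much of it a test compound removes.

1. Buffer impermeant-ion solutions strongly, at pH 6.2 internally and 7.4 externally, to isolate proton current.
2. Hold at −80 mV and apply two-second ramps from −60 to +150 mV every 10–15 seconds. Repeated long steps appear to damage these cells, though evidence is informal.
3. Fit I = aV + b from −60 to −30 mV in every sweep, check linearity, and subtract it throughout. Leak through 2 GΩ reaches about 70 pA at +145 mV, rivaling the signal.
4. Average two or three corrected readings near +145 mV, where activation is strong.
5. Perfuse pH 6.4, 6.2 and 5.7, then restore 7.4. Accept stable cells whose current falls and recovers, with threshold shifting about 40 mV per unit. Never demand Nernstian reversal, because leak distorts tiny tails and valid cells would fail.
6. Report plateau I(drug)/I(baseline) against time-matched vehicle. Slowed gating can resemble block on ramps, so add steps where tolerated.
7. End with 200 µM ClGBI, since it washes out slowly. About 75% inhibition supports identity without proving it alone.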